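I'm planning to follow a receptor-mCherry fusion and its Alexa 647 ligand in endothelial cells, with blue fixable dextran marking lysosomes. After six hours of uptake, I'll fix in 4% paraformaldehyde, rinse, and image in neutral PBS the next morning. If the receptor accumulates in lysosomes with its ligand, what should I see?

**Best answer.** You're reading a signal from behind a membrane, which matters whenever detection needs something to get in. For instance, bacterial curli fibres in gut tissue can be missed on blots, possibly because debris keeps out the acid that releases their subunits. With GFP fusions, fixed lysosomes can look empty until permeabilized, perhaps because the buffer hasn't neutralized them.

That explanation needs a tag that goes dark in acid. Yours is mCherry, which remains fluorescent at lysosomal pH, so seeing it doesn't depend on PBS getting inside.

Expect mCherry and ligand together in dextran-positive spots. Go ahead with your fixation and imaging as written, using the ordinary no-ligand and untransfected controls. You don't need a detergent step.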